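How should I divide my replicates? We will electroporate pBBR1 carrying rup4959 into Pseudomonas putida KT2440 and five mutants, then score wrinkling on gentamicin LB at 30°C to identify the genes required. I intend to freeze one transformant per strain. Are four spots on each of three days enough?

Best answer: All twelve spots would descend from one uptake of DNA. Anything that went wrong at that step would be inherited by every replicate, and would look impressively reproducible.

Your plasmid type has been reported to rearrange on electroporation, but not on conjugation, although the cause and frequency are unknown. A frozen clone could thus be resistant yet lack cyclase activity, giving twelve smooth spots and a false gene assignment.

Put the effort into independent clones, made by triparental mating with a pRK600 helper. Streak at least 50 exconjugants per strain, score at 48 hours, and record the proportions. Freeze each type, since a few backgrounds give more than one. Also reserve time for the smooth strains: compare their plasmids with the original, cure them, mate again and score a second set of 50, then complement those that remain smooth.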